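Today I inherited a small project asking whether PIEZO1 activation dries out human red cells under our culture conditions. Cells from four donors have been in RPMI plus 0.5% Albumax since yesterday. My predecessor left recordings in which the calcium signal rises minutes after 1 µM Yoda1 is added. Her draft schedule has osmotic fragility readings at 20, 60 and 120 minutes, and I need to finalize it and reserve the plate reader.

In this medium, 1 µM Yoda1 takes roughly 6 hours to dehydrate red cells measurably, and fragility curves track vehicle for about the first 3. All three drafted readings would therefore probably look negative. The recordings cannot set my clock, since water follows net cation loss, which can lag far behind calcium entry.

I will reserve the reader for 0.5, 3, 6 and 24 hours, keeping treated and solvent tubes from each donor at 37 °C. I also want an aliquot dosed in buffered saline with 2 mM calcium. That should shift within 30 minutes and show that the drug works while the cultures still look unchanged.

For each pair, I will fit sigmoids and subtract the vehicle's half-lysis tonicity from the treated one. Where that turns negative, I will check water per unit dry pellet mass, correcting for trapped medium.

The evidence for this timing is slim, and RPMI's low calcium is only the probable explanation. Once I have bracketed our own onset, I will fill in times around it.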